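Sluggish sperm from a Senegalese sole might seem to mark a poor breeder. But the semen almost always comes mixed with urine, which probably activates sperm prematurely, and a few undiluted minutes cost motility. Drawing it into a syringe already holding storage solution helps. When a specimen carries its own source of damage, the clock starts at collection.

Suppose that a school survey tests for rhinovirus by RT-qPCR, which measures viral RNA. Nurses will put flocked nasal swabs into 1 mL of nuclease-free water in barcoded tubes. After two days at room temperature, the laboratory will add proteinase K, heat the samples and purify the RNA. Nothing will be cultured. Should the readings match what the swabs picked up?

Here too, a raw secretion waits for its first treatment, and whatever can react in it is free to do so. Nasal fluid brings RNA-cutting enzymes, called RNases, much as semen brings urine. Any error should therefore run low, and lightly infected children could be counted as negative. Dilution helps the fish sperm, but water alone doesn't destroy an RNase.

The promising change is to put the proteinase K in before the swab. The dilute enzyme keeps surprisingly well in plain water, and it holds SARS-CoV-2 RNA in nasal fluid steady for three unrefrigerated days, probably by digesting RNases. It also allows heating without opening the tube.

For rhinovirus, the benefit needs checking. Prefill tubes with 1 mL at 0.4 mg/mL and use them within about two weeks. Add virus mixed with nasal fluid to these and to water-only tubes, then compare immediate processing with a two-day hold. Adopt prefilling if it keeps the signal steady.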